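A sensor designer would naturally assume that fluorescent proteins belong on the parts of a hinged protein that move most. Yet inserting them there can yield fewer working sensors than attaching them to its nearly stationary ends, probably because they hinder folding or closure. A reporter has physical effects on whatever carries it.

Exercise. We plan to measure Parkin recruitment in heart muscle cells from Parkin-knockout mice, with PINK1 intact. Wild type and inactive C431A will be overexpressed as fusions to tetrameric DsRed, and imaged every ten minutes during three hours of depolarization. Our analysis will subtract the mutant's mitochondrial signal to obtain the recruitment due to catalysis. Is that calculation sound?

Solution. The subtraction treats the reporter as a spectator, although an attachment can alter its carrier's contacts. DsRed corresponds to the inserted fluorescent proteins, except that it joins molecules together, so moving it is unlikely to help. If this lifts the mutant's signal, we may subtract too much and underestimate the role of catalysis.

Dimeric GST and oligomeric Ash let C431A accumulate without ubiquitination feedback, which GFP and HA fusions require. They probably bring several molecules to each phospho-ubiquitin site, and such multivalency can deliberately trap transient E2 partners. Suspect the same rescue with DsRed in heart cells. Before fixing the analysis, compare both genotypes with DsRed and monomeric GFP, using vehicle controls and over 100 cells in each of three experiments. Adding A320R should abolish any rescue through phospho-ubiquitin binding. Base the subtraction on the monomeric pair.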